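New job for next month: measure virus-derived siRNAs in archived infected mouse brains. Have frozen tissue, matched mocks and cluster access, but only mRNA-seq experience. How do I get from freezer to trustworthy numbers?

I'd make dedicated small-RNA libraries from total RNA, starting with a pilot of two infected brains and two mocks. Viral siRNAs are often scarce or undetectable in mammalian tissue, so the main job is distinguishing them from degradation fragments.

Homogenise 30 to 50 mg from a consistent brain region, still frozen, in 1 ml TRIzol under the containment your virus requires. Precipitate the RNA or use a column protocol that retains small RNAs. Check integrity, ideally RIN 7 or above, and measure viral load by RT-qPCR so you can pilot well-infected samples.

Add synthetic small-RNA spike-ins to equal inputs, typically 100 to 500 ng, and use a low-bias ligation kit such as NEXTFLEX. Ligation selects for the 5′ phosphates that Dicer leaves, whereas tailing kits capture more debris. Aim for 30 to 50 million single-end reads of 50 to 75 bases, then expand to at least four or five animals per group. Process mocks alongside, with unique dual indexes to limit misassignment.

Trim with cutadapt according to the kit instructions and keep 18 to 35 nt. Align to mouse and virus with Bowtie 1, allowing one mismatch, and set aside reads matching both. Don't deduplicate without UMIs, because identical reads are expected. Report viral 21 to 23 nt reads per million miRNA reads, alongside raw counts and viral load, and check the normalisation against spike-ins.

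Before calling them siRNAs, look for a peak near 22 nt, reads from both strands, duplexes with 2 nt 3′ overhangs and counts well above mocks. Broad lengths from the abundant strand suggest degradation. If the pilot is ambiguous, Argonaute immunoprecipitation or TraPR columns will enrich loaded RNAs. Both need native lysate, so keep some of each brain frozen.

If your virus is LCMV, check for reads starting at segment ends with a non-templated 5′ G. These peak at 20 nt and appear largely Dicer-independent, but can spill into your siRNA window and survive TraPR. Bowtie 1 can drop them, so use STAR with soft clipping and include clipped bases in read length. Report counts with and without them, keeping other terminal reads, since likely siRNAs concentrate there too.

You can test the pipeline now on public data from infected insects, which will make a negative result easier to trust.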